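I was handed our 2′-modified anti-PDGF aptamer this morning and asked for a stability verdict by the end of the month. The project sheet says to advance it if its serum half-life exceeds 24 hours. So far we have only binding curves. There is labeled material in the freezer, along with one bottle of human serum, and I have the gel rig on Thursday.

My verdict could depend on which bottle we happened to buy. Human sera can shift a half-life over tenfold, enough for even an approved drug's oligonucleotide to land on either side of 24 hours. I need three or more separate sera, never heat-inactivated, with pegaptanib's oligonucleotide running beside ours in matching PEG form. I'll sample from five minutes through 24 hours to catch fast decay, then divide our half-life by the reference's, serum by serum. I'll provisionally recommend advancing if ours keeps pace in the harshest and survives long enough for its job in the others.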